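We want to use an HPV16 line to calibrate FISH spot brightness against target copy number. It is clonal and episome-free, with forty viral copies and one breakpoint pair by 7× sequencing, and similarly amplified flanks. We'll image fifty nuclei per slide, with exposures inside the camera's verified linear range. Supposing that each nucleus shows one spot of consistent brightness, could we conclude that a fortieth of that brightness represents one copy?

Saturation would be the first concern with so bright a target, but you are working within the linear range.

Look instead at the divisor, which is a total for the cell being used as the content of one object. That works only if nothing lies outside the object, and methods that favor conspicuous structures are poor at establishing this. A run of repeats can contribute a great deal of sequence while offering very few boundaries to detect.

Your mapped array repeats its host junctions along with the virus. An additional virus-only array would have only two, and could probably escape 7× sequencing. If it merged into the same spot, its copies would still contribute light. If it lay elsewhere and was too faint to score, you would divide by too many copies, underestimate the brightness of each, and overcount every sample calibrated against it. Consistency between nuclei would not distinguish these cases.

So you could conclude that the spot is reproducible, but not yet that it holds forty copies. Even with one breakpoint pair and matching flanks, one focus can coexist with a second arrangement. Using the passage you will image, digest DNA with an enzyme that cuts HPV16 once and probe a Southern blot for virus. Head-to-tail copies run at 7.9 kb, whereas alternating copies give junction bands, whose fraction of the signal times forty estimates the mapped array. Compare that with the highest viral counts along alternating fibers in two-color fiber-FISH, classifying about a hundred virus-positive fibers, including any without flanking signal. If virus-only arrays appear, choose another standard, because the fibers won't tell you whether they lie within your spot.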